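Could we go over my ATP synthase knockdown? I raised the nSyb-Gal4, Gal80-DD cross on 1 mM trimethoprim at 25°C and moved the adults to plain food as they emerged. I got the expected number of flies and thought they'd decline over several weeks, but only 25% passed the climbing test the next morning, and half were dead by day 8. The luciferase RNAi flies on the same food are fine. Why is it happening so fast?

The knockdown most likely started before eclosion. At 25°C, Gal80-DD only partly represses nSyb-Gal4 even on trimethoprim, and protection may fade further in pupae, which don't feed. Overnight is too short to deplete existing ATP synthase much, and normal fly numbers only show that they survived development.

1. Repeat both crosses on fresh 1 mM trimethoprim food at 18°C, which lowers this driver's activity. Allow about three weeks, then move adults to plain food at 25°C as they emerge.
2. Check that day 1 climbing now matches controls. Keep some new adults on trimethoprim at 18°C too. If they fail the next morning, the switch isn't the trigger.
3. Some leak can remain, so compare mitochondrial morphology with controls in larval and day 1 neurons. Larval and late pupal brains from an identically reared UAS-GFP cross can help time the leak, but RNAi can do damage even when a reporter is undetectable.

If they still emerge impaired, try 2 mM trimethoprim, checking control viability, or use tub-Gal80ts, which doesn't depend on feeding. For that, rear at 18°C, confirm normal climbing, then shift two- or three-day-old adults and controls to 29°C, where both will age faster.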